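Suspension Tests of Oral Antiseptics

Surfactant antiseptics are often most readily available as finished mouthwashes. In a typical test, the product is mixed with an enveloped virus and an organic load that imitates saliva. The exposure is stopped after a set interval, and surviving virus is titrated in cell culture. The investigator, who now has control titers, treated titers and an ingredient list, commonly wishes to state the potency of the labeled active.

Such a statement requires testing the active by itself, because excipients with no virucidal action may nevertheless inhibit it. The preservative benzoate, for example, can weaken cetylpyridinium chloride enough to bring an otherwise effective concentration below the 4 log10 virucidal standard. Neither precision nor a wide assay range reveals this bias.

First identify possible antagonists, particularly aromatic or hydrophobic anions accompanying a cationic surfactant, and compare their molar amounts with the active's. Then assay the product, the pure active, the active with each candidate added, and ideally the vehicle. Concentration, pH, soil and contact time must match. Quench promptly, and verify recovery and residual cytotoxicity.

Express activity as log10(control titer / treated titer), with controls processed alike. Antagonism appears as a decrease larger than replicate variation. Comparisons in which both samples reach the detection limit require milder conditions. Lastly, confirm that the reassembled mixture performs like the product.

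Benzoate antagonism has only a small in vitro evidence base, so its magnitude must be determined in each system. When only the product's performance is wanted, testing the product suffices.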